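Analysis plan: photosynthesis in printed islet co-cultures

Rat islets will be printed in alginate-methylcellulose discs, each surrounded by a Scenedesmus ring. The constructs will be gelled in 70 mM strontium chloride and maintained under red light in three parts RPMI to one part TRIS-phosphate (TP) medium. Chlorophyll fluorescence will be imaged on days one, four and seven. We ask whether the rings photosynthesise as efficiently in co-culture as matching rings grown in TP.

Co-cultures will enter the primary analysis only if they were fully immersed in TP for five minutes immediately after gelling, before receiving the blend. A short rinse gives little protection and will not qualify. Direct transfer can cause delayed algal death, which we would wrongly attribute to the islets or the medium's recipe.

We will compare photosynthetic yield with the TP controls at each time point, allowing four to seven days for recovery. Because support for this step is limited to one strain, unsoaked constructs will be analysed separately as a check.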